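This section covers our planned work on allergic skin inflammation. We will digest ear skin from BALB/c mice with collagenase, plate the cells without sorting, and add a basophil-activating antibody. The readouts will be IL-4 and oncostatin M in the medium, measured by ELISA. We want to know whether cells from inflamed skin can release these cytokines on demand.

Each ELISA reading combines spontaneous release with whatever the antibody provokes, so an ineffective antibody makes capable cells look inert. In collagenase-digested lung from naive C57BL/6 mice, Ba13 (anti-CD200R3) at 1 µg/mL leaves both cytokines at baseline, whereas MAR-1 (anti-FcεRIα) at that dose induces them. Findings vary between labs, and our strain and tissue differ, so check in skin.

1. Count basophils and mast cells by flow cytometry, because both carry FcεRIα.
2. Divide one digest among MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, matched isotypes, and medium alone. Sharing a digest removes differences between preparations.
3. Assay both cytokines at 3 hours, since background in lung cultures rises by the next day.
4. If neither antibody works, examine basophil numbers, viability and the ELISA before blaming the biology.
5. Deplete or purify basophils before naming them as the source, because other cells may contribute.

Run the skin study with an antibody and dose that lift both cytokines above isotype.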